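Vessel-tracing software is meant to spare people from counting branches by hand. I read that a model trained on chick membrane and eye photographs can turn a single broad vessel in fluorescent skin images into a network, inflating the count. Possibly it has never learned that width or texture.

I also read about marble burying, used to screen drugs for anxiety-like behaviour in mice. Mothers separated from their pups can respond to a dose that does nothing in females that have never bred. Choosing doses in the latter could discard one that works. In both cases, settings that suit one population are trusted in another.

That brings me to next month's work.

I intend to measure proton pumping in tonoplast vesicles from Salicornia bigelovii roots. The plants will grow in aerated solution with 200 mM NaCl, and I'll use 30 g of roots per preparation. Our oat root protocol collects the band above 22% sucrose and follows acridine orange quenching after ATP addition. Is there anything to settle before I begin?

I'm importing a setting along with the protocol, and it will handle my material as though it were the original. Oat corresponds to the training photographs, and 22% to the dose picked in the wrong mice. Unlike a false vessel on a screen, though, my error would be invisible in the sample I kept, so I must examine the whole tube.

This species' shoot tonoplast bands at an estimated 1.11–1.13 g/mL, roughly 26–31% sucrose. For roots that is only a warning, but I could lose most of my vesicles and blame feeble pumps.

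Tonoplast can be denser than the standard cut allows, so calibration comes first. I'll spin root microsomes through continuous 20–45% sucrose at 100,000 × g for 14 hours at 4°C. Twelve fractions will get refractometer readings and blots for V-ATPase, plasma membrane, endoplasmic reticulum and mitochondria. My working steps will then bracket the density at which V-ATPase peaks.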